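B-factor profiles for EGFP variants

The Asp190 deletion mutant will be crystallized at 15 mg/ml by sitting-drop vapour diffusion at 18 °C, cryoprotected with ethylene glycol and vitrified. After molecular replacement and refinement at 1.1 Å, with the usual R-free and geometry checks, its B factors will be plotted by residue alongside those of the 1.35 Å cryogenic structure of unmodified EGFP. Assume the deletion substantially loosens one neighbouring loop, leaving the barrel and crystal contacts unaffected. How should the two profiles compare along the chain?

Your two structures will probably have different baselines, since a crystal diffracting to 1.1 Å usually has lower overall B factors than one reaching 1.35 Å. Could that mimic a flexibility change? Resolution and refinement differences mainly shift or rescale the whole profile. To mislead you, they would have to single out one loop while sparing the others, which is unlikely with two such well-resolved structures and unchanged crystal contacts. Normalizing each profile to its barrel residues should remove most of the difference.

Vitrification could also dampen the contrast, but both structures are cryogenic, and a mobile loop generally freezes into a spread of positions that still raises its B factors. At 1.1 Å you may model some of that spread as alternate conformers, each with a lower B, so check occupancies and density alongside the plot. For a substantially loosened loop, this is more likely to trim the peak than erase it.

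You should therefore see profiles that track each other along most of the chain, with troughs in the barrel strands and around the chromophore, and shared peaks at turns and termini. The mutant may sit somewhat lower overall, but should rise clearly above EGFP at the loosened loop after normalization, tapering back at the anchoring strands. Plot main-chain B factors, using isotropic equivalents where refinement was anisotropic, and leave a gap at 190 so that later residues stay aligned. If any loop residues are too disordered to build, mark them as unmodelled, which supports the same interpretation.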